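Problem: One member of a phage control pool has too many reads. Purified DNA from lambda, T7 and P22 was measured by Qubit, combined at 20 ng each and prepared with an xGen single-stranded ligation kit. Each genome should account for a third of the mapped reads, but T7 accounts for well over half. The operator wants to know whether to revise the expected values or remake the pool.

Solution: Keep the expected third for each genome. Expectations need revising when a stock has glucosylated, hydroxymethylated DNA, as T4 does. Qubit appears to read such DNA about threefold low, so a minor member can receive roughly two to three and a half times its nominal share in a ligation library. Lambda, T7 and P22 lack that modification, so their readings need no such correction. Troubleshoot as usual by checking the dilution arithmetic and mapping references, mixing the stocks well and measuring them with fresh standards. Remake the pool if the inputs were wrong.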